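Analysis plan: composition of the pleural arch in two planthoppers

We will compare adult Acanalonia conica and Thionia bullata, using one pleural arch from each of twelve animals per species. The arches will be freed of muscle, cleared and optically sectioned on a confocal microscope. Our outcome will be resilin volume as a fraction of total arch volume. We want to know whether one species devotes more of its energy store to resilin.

The customary approach is to segment blue autofluorescence as resilin. At 405 nm, however, the chitinous cuticle of these arches also emits blue, so a species difference in that signal could reflect cuticle.

We will therefore define resilin by staining. After photographing each cleaned arch under wide-field ultraviolet, we will leave it overnight in 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100. We will then dehydrate it in ethanol and mount it in methyl salicylate. The dye channel will use 488 nm excitation with collection at 520–580 nm, and the cuticle channel will use 405 nm with collection at 410–465 nm.

An unstained arch of each species, mounted and scanned identically, will give the dye-channel background. A stained region will be accepted when it clearly exceeds this level and agrees with its ultraviolet photograph.

With R as the stained volume and C as the blue volume outside it, we will compare the species on R/(R + C).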